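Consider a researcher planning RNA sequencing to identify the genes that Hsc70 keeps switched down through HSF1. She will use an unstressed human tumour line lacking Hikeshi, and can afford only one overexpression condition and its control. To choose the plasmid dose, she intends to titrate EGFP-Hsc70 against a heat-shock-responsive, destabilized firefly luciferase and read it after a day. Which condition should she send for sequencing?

In unstressed HeLa cells lacking Hikeshi, the direction of this reporter's response depends on where Hsc70 is sent. Untargeted or export-tagged EGFP-Hsc70 drives the signal up. The same fusion with a nuclear localization signal drives it strongly down, in a dose-dependent manner. Suppression requires entry to the nucleus, which Hikeshi ordinarily provides.

The researcher should therefore expect an untargeted titration to offer no suitable dose. Choosing its largest response would risk spending the whole budget on cells in which repression had never been restored.

She should titrate the nuclear-targeted fusion at constant total DNA, with the other two forms beside it to check that her line follows this pattern. She should then assay HSPA1A and DNAJB1 by qPCR at the doses that reduce luminescence. Light reports enzyme activity, whereas her sequencing will count RNA, so the two need to agree before she commits. The samples to submit are a dose of nuclear Hsc70 that clearly lowers both readouts and its matched vector control.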